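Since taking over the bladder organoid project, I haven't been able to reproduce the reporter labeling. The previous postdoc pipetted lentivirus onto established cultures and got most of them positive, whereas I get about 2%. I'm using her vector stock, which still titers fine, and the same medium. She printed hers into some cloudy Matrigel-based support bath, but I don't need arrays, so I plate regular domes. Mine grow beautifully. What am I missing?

The missing piece is probably her support bath. Cloudiness suggests microgels, and Matrigel blended with dilute alginate microgels lets lentivirus through even after setting, whereas pure Matrigel largely excludes it while supporting growth perfectly well. Printing may also have placed her organoids nearer the surface.

Find her recipe and try mixing your cells into that material by hand, since you may not need the printer. Failing that, mix packed 0.5 wt% alginate microgels 1:1 with Matrigel at 4°C, seed near the surface, and set at 37°C for 5 to 10 minutes. It may not match hers, so pilot it. Run regular domes and freshly released organoids alongside, using the same virus dose, and read at three to four days. If only the domes fail, access is the problem. If all three fail, check whether she used polybrene or a spin.

If you just need labeled cultures, spinoculate fragments at 600 g for an hour at 32°C with 8 µg/mL polybrene, incubate for four hours at 37°C, then embed.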